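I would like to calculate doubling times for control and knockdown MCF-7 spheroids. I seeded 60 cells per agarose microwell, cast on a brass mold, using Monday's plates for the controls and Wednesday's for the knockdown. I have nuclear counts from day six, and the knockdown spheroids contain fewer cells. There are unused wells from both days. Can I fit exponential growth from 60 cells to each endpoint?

First measure how many cells actually enter the aggregate in each casting batch. Seed labeled cells of the matching line into several unused wells, choose a time zero, and image the whole depth of each well. Count every cell outside the cluster. Subtract that from the mean of about ten stirred test dispenses to get N₀, and confirm it with nuclear counts before much division occurs.

This matters because withdrawing brass can leave torn agarose that holds cells on the walls for days. Your two batches may differ in damage, and batch coincides with genotype.

Then, assuming exponential growth, use doubling time = t × ln 2 / ln(Nₜ/N₀), with t measured from your time zero. If half the cells were stranded, starting from 60 would hide one entire doubling and could mimic a knockdown effect. Such losses are poorly characterized, so use your own measurements.

Report N₀ beside the seeded number, with its standard deviation, well count and timing. Spare wells only estimate what happened originally, so if collection varies widely, repeat with both lines sharing each batch.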